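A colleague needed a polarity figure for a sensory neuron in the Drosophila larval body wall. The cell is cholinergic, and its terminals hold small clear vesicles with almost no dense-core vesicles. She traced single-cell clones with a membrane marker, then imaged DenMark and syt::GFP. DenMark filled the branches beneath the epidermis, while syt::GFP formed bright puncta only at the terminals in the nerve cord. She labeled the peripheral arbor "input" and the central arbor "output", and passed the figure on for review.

Most people would first read DenMark as input and syt::GFP puncta as output, just as she did. For this cell, that reading is sound.

It becomes unsafe in peptidergic neurons, especially interneurons that also release a classical transmitter. There, syt::GFP can travel mainly with the dense-core vesicles that carry peptide, leaving clear-vesicle synapses on other branches nearly dark. Bright terminals then show only that the reporter finds peptide stores, and a dark arbor calls for nsyb::GFP, peptide staining and electron microscopy.

Her neuron has almost no dense-core vesicles for the reporter to follow. The terminals that light up are filled with clear vesicles, so syt::GFP is detecting the very pool whose absence she infers in the periphery. The result also fits the strong polarity typical of sensory neurons, and her clones exclude confusion with neighboring cells.

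She should keep both labels and finish the figure as usual. That means showing the two arbors at matched imaging settings and treating any faint, continuous signal along the nerve as probable transport. No further reporter is needed.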